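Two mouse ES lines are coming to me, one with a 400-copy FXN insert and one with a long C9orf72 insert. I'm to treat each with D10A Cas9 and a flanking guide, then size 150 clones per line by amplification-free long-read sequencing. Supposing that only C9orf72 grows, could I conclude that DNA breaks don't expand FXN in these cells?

PCR bias against long alleles would be the first objection, but nothing here is amplified.

The real gap is that one kind of damage stands in for all kinds, across two motifs. Repeats can respond to different lesions, though the explanation is unknown. A responsive C9orf72 line would show that my nickase works, without showing that nicking suits FXN. I could call FXN resistant to breaks when I had only ever cut one strand.

A double-strand break beside FXN can add 100–240 repeats in some 3% of clones, with most remaining the same length. The support is modest and other labs' findings conflict, so I'll test it here. I'll give two million FXN cells 120 pmol of wild-type Cas9 complexed with 230 pmol of guide. Then I'll size 300 clones against untreated subclones, enough for a 95% chance of catching an expansion even at 1%.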